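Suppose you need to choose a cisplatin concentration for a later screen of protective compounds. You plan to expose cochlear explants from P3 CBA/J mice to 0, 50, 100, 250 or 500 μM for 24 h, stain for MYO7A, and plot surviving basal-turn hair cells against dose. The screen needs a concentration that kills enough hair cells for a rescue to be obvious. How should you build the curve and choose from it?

The choice depends above all on what counts as a surviving cell. In neonatal mouse cochlear explants, a day in 500 μM cisplatin leaves MYO7A barely detectable while nearly all hair cells remain, with normal nuclei and no cleaved caspase-3. A MYO7A curve therefore makes the top dose look ideal for a screen when it leaves almost no cell loss to prevent. Lower doses also fade the stain, but there the fading precedes real death. Build the curve from phalloidin and intact nuclei, as follows.

1. Prepare at least four organs per condition, including untreated controls. Set up parallel explants that receive a further 24 h without drug.
2. Fix for 25 min in 3% formaldehyde. Block for 1 h in PBS with 1% BSA, 3% donkey serum and 0.2% saponin.
3. Incubate overnight with anti-MYO7A (1:100) and anti-cleaved caspase-3 (1:200), then with secondaries (1:100) and 0.25 μM phalloidin for 1–3 h.
4. Add Hoechst and collect confocal stacks, including MYO7A at high gain.
5. Along 100 μm of basal turn, count every hair cell identified by phalloidin that has an intact nucleus, whether or not it shows MYO7A.
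6. Assign caspase-3 signal to its layer in side views. Supporting cells are strongly positive at 500 μM, and a flat projection lays their signal over the hair cells.
7. Score the washout explants in the same way. After 500 μM, expect the cells to persist and the staining to return almost fully.

Calculate fractional loss as 1 − (mean treated count ÷ mean untreated count). Expect loss to rise with dose up to 250 μM and nearly disappear at 500 μM, so do not force one sigmoid through all the points. Choose a concentration on the rising part, at or below 250 μM, that gives clear structural loss, and score the screen by the same structural rule.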